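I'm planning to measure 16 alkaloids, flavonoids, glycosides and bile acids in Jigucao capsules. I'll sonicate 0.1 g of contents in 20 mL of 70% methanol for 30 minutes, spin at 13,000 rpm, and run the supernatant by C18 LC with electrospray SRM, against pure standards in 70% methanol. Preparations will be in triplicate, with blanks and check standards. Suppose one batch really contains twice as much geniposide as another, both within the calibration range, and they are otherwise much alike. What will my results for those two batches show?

My samples contain capsule material and my standards do not, so co-eluting compounds could suppress or enhance geniposide ionisation. Extraction could also be incomplete, and solvent check standards would reveal neither problem. Either could bias my absolute amounts, plausibly by some tens of percent for ionisation.

The comparison, though, is between two similar batches prepared identically. If I detect 80% of the true amount in each, the ratio is still two. To erase the difference, the richer batch would need half the response per unit of geniposide, which is implausible with nearly the same co-eluting background. Could the error depend on geniposide concentration itself? It is readily soluble in 70% methanol, and 200 mL per gram is a generous volume, so extraction should not saturate. Both levels also lie within the calibration range, making substantial uncorrected response saturation unlikely.

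I expect the richer batch to show about twice as much geniposide, roughly 1.8 to 2.2 times with ordinary precision, and the other analytes to look much alike. I would need spike recovery or standard addition to support the absolute contents, but the twofold difference should come through as planned.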